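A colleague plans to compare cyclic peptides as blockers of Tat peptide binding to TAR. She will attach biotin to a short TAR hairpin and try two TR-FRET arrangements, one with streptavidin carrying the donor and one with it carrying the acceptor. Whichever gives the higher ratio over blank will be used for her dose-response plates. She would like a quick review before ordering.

TR-FRET signal arises whenever donor and acceptor are close, whether or not the binding site brought them together. With biotinylated TAR, both streptavidin arrangements signal even without the binding bulge, so her comparison would reward nonspecific signal.

She should order FLAG-Tat peptide, europium anti-FLAG and the stabilized 31-nucleotide Cy5 hairpin, whose fainter signal responds to inhibitors. Her first plate should establish that matched, labeled binding-site mutants give much less signal, and that unlabeled wild type competes while unlabeled mutants do not. Once it does, she can optimize and compare her blockers.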